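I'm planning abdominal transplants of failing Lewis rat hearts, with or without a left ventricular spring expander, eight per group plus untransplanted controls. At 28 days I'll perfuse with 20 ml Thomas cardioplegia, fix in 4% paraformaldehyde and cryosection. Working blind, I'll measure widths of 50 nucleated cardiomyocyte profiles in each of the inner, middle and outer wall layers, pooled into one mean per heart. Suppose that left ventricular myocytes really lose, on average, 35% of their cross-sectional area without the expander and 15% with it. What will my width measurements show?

My first thought is that both transplanted groups will have narrower myocytes, with the expander group closer to the controls. Width is a linear measure, so if the cells keep their shape, it scales with the square root of area. Retaining 65% of the area gives about 81% of the width, and retaining 85% gives about 92%. I'm taking those losses as relative to your untransplanted controls.

What could undo that? Cells fixed in contraction look fatter, but every heart gets the same cardioplegic arrest and fixation, so contraction state and shrinkage should be broadly shared. Oblique cuts stretch a profile, but they mostly affect its long axis, so taking the shortest diameter through the nucleus deals with that. Myocytes aren't perfect cylinders either, and some flattening would shift the exact percentages. To hide the effect, though, they would have to shrink almost entirely along the axis you don't measure, and I see no reason to expect that.

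Then there's the pooling. The spring may load the inner wall differently from the outer wall, and one mean would conceal that pattern. But you sample the three layers equally in every heart, and your question concerns the average loss, so the group comparison survives.

Is eight enough? With 150 cells per heart, variation between animals will dominate. If that is roughly 5 to 8% of mean width, the standard error of a group difference is about 2.5 to 4 percentage points. The gap of nearly 12 points between transplant groups should probably be detectable, while the smaller gap between expander and control hearts is less assured.

So the straightforward reading holds. Expect widths **about 19% below controls without the expander and about 8% below with it**. If controls measured 20 µm, that would be roughly 16.1 and 18.4 µm.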